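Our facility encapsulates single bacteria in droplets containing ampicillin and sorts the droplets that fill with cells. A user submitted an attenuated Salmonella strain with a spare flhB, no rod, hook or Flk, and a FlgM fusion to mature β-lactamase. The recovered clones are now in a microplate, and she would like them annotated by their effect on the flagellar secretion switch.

The sorter sees growth, so export hits equal flagellar hits plus Sec hits. Spare flhB shrinks only the first term, leaving perhaps half the clones as secY (prl) variants that translocate the original fusion. Labeling everything a switch mutant would therefore mislead.

That share is uncertain, so zero the flagellar term by deleting fliP, then sequence secY in clones that keep growing.

For the remainder, test FliK dependence and sequence fliP, fliQ and fliR. Partly working pores permit FliK-driven switching with nothing assembled to measure, most likely by prolonging its passage.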